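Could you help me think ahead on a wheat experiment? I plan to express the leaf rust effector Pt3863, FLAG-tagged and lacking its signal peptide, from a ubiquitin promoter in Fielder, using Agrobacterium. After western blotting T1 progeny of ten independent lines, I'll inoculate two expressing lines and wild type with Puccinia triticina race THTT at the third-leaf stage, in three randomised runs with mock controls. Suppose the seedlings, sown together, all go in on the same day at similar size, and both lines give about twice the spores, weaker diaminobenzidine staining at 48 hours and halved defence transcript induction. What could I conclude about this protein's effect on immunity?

Scoring immunity by rust growth was developed on normally growing wheat, and it relies on the compared leaves being alike in age and vigour. Constant expression of a fungal protein could break that assumption, since stunted, delayed or senescing leaves can differ in susceptibility for unrelated reasons. A disturbance able to double sporulation would probably be visible, however, and these seedlings reach the third leaf together at similar size. The mock controls would also expose altered baseline staining or defence transcripts. A hidden abnormality remains possible but is an unlikely explanation.

The comparison also assumes equivalent genetic backgrounds, which insertion and tissue culture can disturb. Two independent lines would have to acquire the same three changes by chance, which is improbable. Because T1 families segregate, the inoculated plants should be confirmed as carriers, and their null siblings would make a convenient extra comparator.

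The supported conclusion is that Pt3863, expressed inside wheat cells, dampens defence and increases susceptibility to THTT. Weaker peroxide accumulation and halved transcript induction, despite greater eventual fungal output, fit immune suppression well. This does not identify the host target or show that the fungus needs the protein at its natural dose, which would require silencing it during infection.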